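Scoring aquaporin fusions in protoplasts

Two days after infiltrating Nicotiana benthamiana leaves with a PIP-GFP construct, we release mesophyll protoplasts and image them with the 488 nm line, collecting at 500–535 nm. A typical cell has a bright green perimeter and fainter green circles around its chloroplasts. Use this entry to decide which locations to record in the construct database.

1. Leave the circles unassigned initially, because chloroplast autofluorescence can look like a green envelope even though chlorophyll peaks in the red.
2. Image GFP-free protoplasts identically, because this background's brightness is poorly characterized and needs measuring locally.
3. Most importantly, measure green-channel lifetimes in the circles, plasma membrane and chloroplast interiors. This identifies the emitter, since GFP typically gives 2–3 ns and autofluorescence usually less. Spectral unmixing against GFP and unlabeled chloroplasts can substitute.
4. Consider recording the envelope only for circles identified as GFP, because appearance cannot distinguish the sources.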